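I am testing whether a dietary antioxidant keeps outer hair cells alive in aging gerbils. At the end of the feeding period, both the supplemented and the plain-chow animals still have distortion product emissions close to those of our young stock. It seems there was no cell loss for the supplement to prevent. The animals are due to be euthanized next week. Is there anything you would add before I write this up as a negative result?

Save the cochleae, because your groups could differ in survival despite matching emissions. In old mice, amplitudes can barely move while half or more of the outer hair cells at the corresponding place disappear. That magnitude may not carry over to gerbils, but histology will tell you.

Stain whole mounts from both diets and your young stock for actin and myosin VI. Count outer hair cells in 100 micrometer stretches from the apex, where loss may start, to the base. Divide by the mean young count at each location, then compare diets on those fractions.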